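Dear student,

On a blot, the proliferation protein cyclin B1 can fade at moderate doses of a CDK4 inhibitor and darken again at high ones, although growth stays blocked. The drug probably reaches related cell-cycle enzymes, arresting cells at a later stage rich in that protein. Reading every lane as CDK4 biology would mislead you.

A reagent's name tells you only what it was aimed at, which brings me to your plan.

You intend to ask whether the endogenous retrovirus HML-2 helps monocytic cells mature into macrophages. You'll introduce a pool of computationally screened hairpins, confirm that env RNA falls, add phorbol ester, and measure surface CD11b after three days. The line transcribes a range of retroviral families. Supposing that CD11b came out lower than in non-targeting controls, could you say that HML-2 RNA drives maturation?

That claim would hand one member of a group the entire effect of a treatment, when its relatives may be responding and shaping the outcome too. HML-2 stands where CDK4 did, with the other families as the related enzymes. If they also encourage maturation, their loss would make HML-2 look more important than it is.

The comparison has a limit. A drug's reach can be estimated from its potency against related enzymes, but your equivalent, the sequence search, cannot see effects relayed through signaling.

HML-2 hairpins can lower distantly related families, possibly by damping the interferon or NF-κB activity that drives their promoters. Evidence is sparse, and maturing cells may differ, so measure it. Select about five families by expression or inducibility, including some with no match to your guides. Test each hairpin separately by RT-qPCR, before and after phorbol ester. Count a family as spared only when its confidence interval rules out a meaningful decline. If others fall, write that maturation weakens when targeting HML-2 reduces several families.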